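To stage the bird parasite Leucocytozoon, a pathologist searches tissue sections for forms such as a giant, encapsulated body. Yet a blood vessel stuffed with small parasites looks much the same, and inflates the tally. Staining the wall for muscle helps to expose it.

Biofilm imaging has a similar weakness. When viruses burst cultured bacteria, mutants that make no biofilm matrix still clump, and software scores the clumps as biofilm. In both cases, appearance has been accepted as identity.

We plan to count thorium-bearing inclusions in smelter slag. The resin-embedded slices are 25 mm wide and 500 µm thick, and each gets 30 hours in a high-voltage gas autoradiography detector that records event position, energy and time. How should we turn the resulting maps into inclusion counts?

A hotspot, too, is only an appearance, and whatever else produces one will swell the count. The likely counterpart of the vessel or clump is a surface air pocket. In sections over about 100 µm, pockets can make weak spots, probably by discharge, so suspect them in slag. Spectra cannot reliably distinguish them, and they move with the slice.

Here timing does the work of a stain. Split each spot's counts into about 25 equal time bins. Inclusions should be flat within counting noise, whereas pockets tend to rise for 4–10 hours and plateau, and dust or electronic artifacts fade. Count the steady spots, and list probable artifacts and those too faint to judge separately.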